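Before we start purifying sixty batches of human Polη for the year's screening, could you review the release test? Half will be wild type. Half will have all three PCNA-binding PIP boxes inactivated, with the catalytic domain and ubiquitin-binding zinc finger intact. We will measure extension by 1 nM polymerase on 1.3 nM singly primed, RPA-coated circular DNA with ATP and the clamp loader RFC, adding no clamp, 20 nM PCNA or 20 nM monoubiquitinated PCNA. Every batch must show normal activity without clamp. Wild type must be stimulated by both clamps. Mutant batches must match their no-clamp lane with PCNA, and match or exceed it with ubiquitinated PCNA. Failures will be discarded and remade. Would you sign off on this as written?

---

The test assumes that a clamp which cannot recruit the mutant will have no effect on it, so I would look at what else each component does in those lanes.

RPA and RFC could both hinder extension, but they are present without clamp too, so their separate effects are already in your baseline. Weak residual PCNA binding could lift the mutant above that baseline, though with all three PIP boxes inactivated I would expect little. Ubiquitin should offer a handle through the intact zinc finger, which your rule allows for.

PCNA itself is harder to dismiss. It is a bulky ring loaded precisely where the polymerase must bind, and on a circle it has no free end to slide off. It also gives RFC a partner with which to occupy the primer junction. You have about fifteen times more clamp than template, ATP to sustain loading, and less polymerase than primer. Wild type can grip the ring and turn it into a tether, whereas the mutant may simply meet an obstruction. The ring can slide back along the duplex and RFC can leave, so inhibition is not certain, but nothing here guarantees neutrality.

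A correctly made mutant could therefore extend less with PCNA than without it. Ubiquitinated PCNA would present the same obstacle, and zinc finger binding might recover only part of the loss, leaving that lane below baseline as well. You would then discard good protein and remake it with the same result. Worse, the rule could favour a batch with a little wild-type contamination that offsets the inhibition.

I think some inhibition is more likely than not, although I cannot predict its size, so I would not sign off as written. First run this assay on a few independent, sequence-verified preparations of each protein, and set the acceptance ranges from those results. Keep the no-clamp and wild-type requirements, but let mutants fall below baseline, provided that PCNA does not stimulate them and both clamp responses match the reference mutant.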